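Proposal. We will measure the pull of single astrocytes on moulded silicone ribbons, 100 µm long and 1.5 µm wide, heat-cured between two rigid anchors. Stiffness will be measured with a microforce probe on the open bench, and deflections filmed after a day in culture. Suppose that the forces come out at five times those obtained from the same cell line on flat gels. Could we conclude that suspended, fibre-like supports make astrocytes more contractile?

Review. One side of this comparison depends on a thin, doubly anchored spring keeping its bench stiffness under liquid. Material that shrinks between fixed points is left taut, and tautness resists deflection. If the liquid alters it, all the inferred forces shift together, just as they would with a biological effect.

Printed IP-PDMS beams of similar proportions are about six times more compliant wet than dry, probably through such relaxation. Moulded silicone may behave differently, but a comparable drop would produce the entire fivefold excess with no change in the astrocytes. The conclusion would therefore not yet follow.

I ask that the same ribbons be probed at midspan, in the direction of cell pull, first dry, then submerged, then after a day in 37°C medium. In IP-PDMS essentially all the change comes with immersion, and this series should show whether that holds here. Please do not borrow the factor of six, or substitute or rescale by a tension-free simulation, as those printed beams remain three to eight times stiffer than such models even when wet. Calculate forces from the ribbons' own stiffness in medium, and interpret only the excess that remains.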